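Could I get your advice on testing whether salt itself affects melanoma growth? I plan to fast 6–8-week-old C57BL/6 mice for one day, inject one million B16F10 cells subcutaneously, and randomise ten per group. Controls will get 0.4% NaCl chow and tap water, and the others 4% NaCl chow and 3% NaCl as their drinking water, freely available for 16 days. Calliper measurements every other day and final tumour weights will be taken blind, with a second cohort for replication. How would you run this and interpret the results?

I'd change the drinking water before starting. With 3% NaCl as their only fluid, the mice will probably become dehydrated and lose weight, so smaller tumours would not show a specific effect of salt.

My first question is whether these animals would eat and grow like the controls. Mice generally tolerate 4% salt chow with tap water or about 1% saline. But 3% saline is about 510 mM, or roughly 1,000 mOsm per litre, which is three times the concentration of plasma and close to seawater. Mouse kidneys concentrate urine very well, but excreting that salt uses up much of the water that came with it, and they still have to clear the salt from the chow and their urea. They also find saline this strong aversive, and thirsty mice eat less. Coming after a day's fast, that could bring some to humane endpoints before day 16.

Would that be enough to move the result? I think so, because sustained food restriction can slow tumour growth, pushing in the same direction as an antitumour effect of salt, and only the treated group would experience it. Blinding would measure that difference faithfully, and a second cohort would reproduce the same confounding.

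I'd keep the 4% chow, use 0.9–1% saline or tap water, and drop the fast. Run a short tolerability pilot, then record body weight, condition, and food and fluid intake daily during the study, with stopping rules agreed with your vet. Keep the randomisation, blinding and replication, use several cages per group, and measure plasma sodium at the end. If food intake still falls, add pair-fed controls.

If tumours then grow more slowly in mice with comparable food intake, weight and hydration, you can reasonably attribute that to salt. If pair-fed controls show the same slowing, reduced feeding is the better explanation.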